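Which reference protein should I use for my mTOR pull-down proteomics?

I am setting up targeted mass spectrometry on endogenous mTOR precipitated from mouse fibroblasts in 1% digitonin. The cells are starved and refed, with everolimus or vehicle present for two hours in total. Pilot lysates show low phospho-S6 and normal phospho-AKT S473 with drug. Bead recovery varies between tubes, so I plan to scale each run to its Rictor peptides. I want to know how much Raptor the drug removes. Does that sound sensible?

The usual choice is to treat Rictor as fixed because rapalogs take about a day to affect mTORC2, but that rule comes from signaling and can fail for pull-downs. Two hours of everolimus can reduce both Rictor and Raptor recovery while phospho-AKT holds steady. If both fell by the same fraction, your scaling would report no Raptor loss at all. Like a blot, the spectrometer sees only what survived extraction and washing.

Use the precipitated mTOR as your reference, and proceed as follows.

1. Prepare starved, refed vehicle and refed drug samples. Refeeding can raise Rictor recovery by roughly a third, so the starved sample helps separate a blocked rise from loss of existing complexes.

2. Starve for twelve hours, adding 40 nM everolimus for the last hour and throughout one hour of refeeding. Phospho-AKT peaks within minutes, but complexes can need the full hour.

3. Collect about four or more matched biological replicates, since the changes may be modest.

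4. Quantify mTOR, Raptor and Rictor peptides, and blot the same lysates for phospho-S6 and phospho-AKT.

5. For each partner, calculate relative recovery = (partner / mTOR with drug) / (partner / mTOR with vehicle). Expect both values to be below one.

6. Confirm with a reciprocal pull-down or an IP-Western.

7. Add an ATP-competitive inhibitor, such as sapanisertib, at the lowest dose that suppresses substrate phosphorylation. This tests whether kinase inhibition alone explains the loss. Such drugs can suppress phospho-AKT with little or no effect on partner recovery.

Describe any Rictor decrease as reduced recoverable association. By itself it does not show a failed pull-down, lost mTORC2 signaling or dissociation in living cells. The mechanism is unresolved, and the details rest on one cell line and detergent, so repeat these controls if you change cells, buffer or feeding schedule.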